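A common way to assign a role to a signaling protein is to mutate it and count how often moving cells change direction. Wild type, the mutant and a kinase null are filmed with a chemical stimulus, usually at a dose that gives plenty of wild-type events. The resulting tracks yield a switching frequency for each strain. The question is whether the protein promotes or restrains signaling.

Start from what is measured: frequency equals verified switches divided by tracked time. Stimulus and genotype set a signal S, and the switching machinery converts it to a frequency f(S). Removing an inhibitor raises S. Reading fewer switches as less signal therefore assumes that f never falls.

Suppose instead that excess signal stalls switching. Wild type, held back by its inhibitor, levels off safely. The mutant exceeds it at low stimulus, then drops toward zero. One low frequency now has two possible causes. Myxococcus FrzE receiver mutants invert in this way, although over-signaling is a genetic inference with no settled mechanism.

Two tests follow. First, titrate all strains from zero through the wild-type plateau, sampling closely near half the plateau dose. Look for a crossover without forcing a saturating fit. Second, lower S by deleting a nonessential amplifier, such as FrzZ. Excess signal predicts restored switching, whereas insufficient signal predicts no rescue.

Exclude toxicity by activating the pathway genetically, and verify switches with a polarity marker. In other pathways, especially graded ones, treat inversion as a possibility to test.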